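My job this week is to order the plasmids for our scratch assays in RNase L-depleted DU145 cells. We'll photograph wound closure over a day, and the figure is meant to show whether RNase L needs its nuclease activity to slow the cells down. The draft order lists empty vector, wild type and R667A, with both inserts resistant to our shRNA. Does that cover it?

Most people would order those three and take an R667A failure as the answer. But although R667A doesn't restore suppression of migration in DU145, the seemingly inactive activator-binding mutant Y312A does. I have no second mutant like it to point to, but it shows that my conclusion could depend on which plasmid I buy.

The key addition is therefore Y312A. The double activator-binding mutant K240/274N won't do as a substitute, because it fails to rescue. I'll blot for comparable expression and assay stimulated rRNA cleavage in our DU145 cells, since looking inactive in HeLa doesn't guarantee inactivity here. Should Y312A retain activity, I'll replace it.

I also need a construct with no nuclease domain, tested in a knockout so that leftover enzyme can't help. Residues 1–335 keep the ankyrin repeats intact, though whether they slow migration remains open. A failure there wouldn't prove that cleavage is needed.

I'm adding Y312A, 1–335 and knockout reagents to the order. The figure will call cleavage dispensable only if the fragment and a mutant with no measurable activity both rescue.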